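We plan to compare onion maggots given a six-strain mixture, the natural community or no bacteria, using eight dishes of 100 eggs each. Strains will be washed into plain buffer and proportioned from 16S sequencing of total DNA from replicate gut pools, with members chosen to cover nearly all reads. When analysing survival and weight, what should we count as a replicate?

Leftover broth might be suspected of feeding the larvae, but washing removes it. A subtler issue arises whenever reads dictate cell numbers: species giving extra signal per cell get overdosed. With RNA surveys, swings in ribosome content can inflate one member enough that otherwise helpful strains give poorer survival than none. That requires RNA as the template, however, and yours is DNA, the appropriate default for a recipe. With nearly all reads covered, rescaling will barely raise the leader either.

Keep your recipe, and count each dish as one replicate, giving eight per treatment. Calculate survival and mean weight per dish, and compare the mixture with each control, reporting confidence intervals. Comparisons of DNA and RNA surveys give mixed results among labs, and those planned comparisons are the check that DNA-based ratios suit your colony.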